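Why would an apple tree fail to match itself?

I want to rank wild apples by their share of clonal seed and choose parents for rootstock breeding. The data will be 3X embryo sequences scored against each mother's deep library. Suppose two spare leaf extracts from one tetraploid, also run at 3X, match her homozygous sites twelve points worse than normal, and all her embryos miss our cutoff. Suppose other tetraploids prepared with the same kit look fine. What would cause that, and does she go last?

Ranking her last would treat genotyping error as evidence of sex, and could cost you a good parent. When a tree's own DNA fails the cutoff, her embryos' failure cannot by itself show outcrossing.

This happens in tetraploid Malus platycarpa, where homozygous match can drop by more than ten points. Nobody knows the mechanism. Neither the kit nor tetraploidy alone accounts for it. A plant compound might interfere with amplification, or divergent subgenomes might mislead mapping and calling, but both are guesses.

First confirm that the deep library really is hers, and review the mapping and calls. If the gap remains, fit her own fifth-percentile cutoffs for homozygous and heterozygous match, using those leaf libraries and any known clonal embryos. Without known clones, lower the heterozygous cutoff by the gap between replicates and clones in ordinary families. Run two shallow replicates of every other candidate too, keeping the common cutoff for those that agree.

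Her new cutoffs may still misclassify embryos in either direction. Leave her unranked until flow cytometric seed screening or deeper genotyping backs up her rate.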